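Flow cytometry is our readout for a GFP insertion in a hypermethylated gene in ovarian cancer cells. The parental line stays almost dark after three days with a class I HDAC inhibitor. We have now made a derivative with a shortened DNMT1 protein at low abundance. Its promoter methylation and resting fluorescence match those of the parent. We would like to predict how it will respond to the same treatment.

Most people would carry over the parental result, reasoning that equal methylation means equal silencing. That could underestimate induction by about an order of magnitude.

Write fluorescence as background plus E(M, R), where expression E depends on methylation M and histone-based repression R. Resting darkness shows only that M and R together suffice. It does not reveal how much repression is held in reserve. Because DNMT1 helps recruit HDACs and EZH2, a scarce, shortened form may lower R while preserving M. An inhibitor can then push R low enough for transcription in the derivative while the parent stays mostly silent. This holds whether the transcript encodes GFP or luciferase.

So predict the two quantities separately: E may rise tenfold or more, and M should hold steady. Test both lines for 72 hours with mocetinostat doses around 300 nM. Divide treated by vehicle mean fluorescence within each, remembering that autofluorescence compresses the ratio, and bisulfite-sequence sorted bright cells.

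The mechanism is unproven, and the pattern rests on one allele in another cell type. Restoring full-length DNMT1 would help test it.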